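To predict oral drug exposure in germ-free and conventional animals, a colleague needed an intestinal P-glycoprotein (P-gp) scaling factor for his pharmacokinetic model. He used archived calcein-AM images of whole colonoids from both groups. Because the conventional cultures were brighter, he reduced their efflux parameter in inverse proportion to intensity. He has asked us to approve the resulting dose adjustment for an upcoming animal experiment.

These images arise when nonfluorescent calcein-AM enters cells and esterases convert it to trapped, fluorescent calcein before it can diffuse away or be pumped out. Intensity therefore depends on conversion as well as export. A resident microbiota can greatly increase intestinal carboxylesterases while increasing P-gp too, allowing more light despite more transport. In ordinary apical-in colonoids, moreover, the pump empties into an enclosed space within the image.

His scaling factor could thus point the wrong way, and the model might recommend a lower dose for the animals that actually absorb less. We should withhold approval. The archive supports a brightness difference only, and he should simulate higher, equal and lower efflux until he has a replacement input.

He can obtain one in five stages.

First, he should measure esterase and P-gp expression in the actual cultures, and initial dye hydrolysis in lysates per unit protein. The case that esterases explain such images remains unproven, and this checks whether it is credible here. Dividing intensity by hydrolysis rate will not recover the parameter, because the competing processes do not scale that simply.

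Second, he should grow each animal's cells on permeable inserts, locate P-gp against an apical marker, and confirm intact barriers in both groups.

Third, and most importantly, he should measure a substrate that needs no conversion. Digoxin is suitable, run in both directions with and without tariquidar.

Fourth, he should compute permeability as linear transport rate/(membrane area × initial donor concentration). Dividing basolateral-to-apical by apical-to-basolateral permeability yields an efflux ratio, which blockade should bring near one.

Fifth, he should compare inhibitor-sensitive efflux across animals and look into any conflict with apical P-gp abundance.

Only then should he refit the model, using the transport data and remembering that colon cultures may not represent the segment where his drug is absorbed.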